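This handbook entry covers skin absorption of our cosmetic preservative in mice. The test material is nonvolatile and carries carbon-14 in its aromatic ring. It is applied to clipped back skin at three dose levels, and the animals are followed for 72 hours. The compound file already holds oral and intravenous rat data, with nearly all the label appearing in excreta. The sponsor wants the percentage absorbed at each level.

Both species and route have changed, so the rat file cannot show whether these animals will exhale label.

1. Collect expired air, including at the lowest dose. Metabolism can release ring carbon as CO₂, potentially around a quarter of absorbed label. That size rests on one compound and is no correction factor.
2. House mice singly in sealed, flow-through glass chambers that separate urine and feces. Guard the site, because grooming adds oral uptake.
3. Pass outgoing air through two isopropanol traps, then two 1 N sodium hydroxide traps, all on ice, to catch organics and CO₂ separately.
4. Replace traps at 4, 8, 12 and 24 hours, then daily. Count each, since label in a second trap signals breakthrough and calls for more frequent changes.
5. Sum traps, urine, cage rinse, feces, gut contents, tissues and carcass as absorbed dose. List washed site skin separately, because it is only potentially absorbable.
6. Retire the traps only after a full-length, matching pilot shows negligible exhalation. Even oral mouse data can understate the dermal loss.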